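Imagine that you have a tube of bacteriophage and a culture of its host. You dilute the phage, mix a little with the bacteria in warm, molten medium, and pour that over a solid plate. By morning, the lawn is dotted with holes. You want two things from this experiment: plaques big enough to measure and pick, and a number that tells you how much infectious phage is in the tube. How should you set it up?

Begin with plain bacteriological agar at 0.3% in the top layer, and then check that going softer would not raise your count. That means three grams per liter of broth, poured over a 1.5% base.

Many protocols will tell you to use 0.5 to 0.75%. Those plates handle nicely, but they can leave your titer severalfold too low, and nothing on the plate announces the missing plaques. You may also be drawn to the agarose bottle, because purer sounds better. Yet at the same low percentage, agarose can cost you half the plaque width or more, along with part of your count. We think its stronger gel holds the phage back, though that has been inferred rather than shown.

The evidence here is narrow, so test your own phage. Make one dilution series and plate it in duplicate in 0.2, 0.3 and 0.5% agar. Do that three separate times. Keep the amount of host, the incubation and the overlay volume the same. I suggest ten milliliters, since a thinner layer may act differently. If you have a jumbo phage, with a genome over 200 kilobases, add roughly 0.15% agarose to the lineup, because it can help there.

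Give the plates half an hour on a level bench at around twenty degrees Celsius, and give the softest ones longer. If the top might slip, incubate them lid-up. Next day, photograph them beside a ruler and measure the isolated plaques. For the titer, multiply milliliters plated by the dilution, and divide your count by that product.

Now line up the log titers. Where do they stop climbing as the gel softens? That plateau is your best recovery, even though some infectious particles may still escape you. Choose the softest overlay on it that sets reliably and keeps plaques apart. Usually you will settle on 0.3%, or on 0.2% with sparser plates when size matters most. Then stick with it, or next month's numbers won't be comparable with today's.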